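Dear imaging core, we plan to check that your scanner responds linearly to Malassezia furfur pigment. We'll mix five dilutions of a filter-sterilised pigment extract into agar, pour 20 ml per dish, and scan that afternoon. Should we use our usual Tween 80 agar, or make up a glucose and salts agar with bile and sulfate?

Your usual agar will do. A pared-down medium does give me pause, because cells short of one ingredient can fail to show what they can do. Retinal cells in buffer, for example, raise their nitric oxide signal under red light when given pyruvate, but not when left unfed. With M. furfur, Tween 80 agar can make a capable strain look weak, possibly because it has no added sulfur.

However, that requires living yeast making pigment on the plate. Yours is already made, and the extract contains no cells, so extra glucose and sulfate would have nothing to feed.

Pour the five dilutions in Tween 80 agar, with an extract-free blank. We'll scan them at fixed settings and plot blank-corrected optical density against concentration.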